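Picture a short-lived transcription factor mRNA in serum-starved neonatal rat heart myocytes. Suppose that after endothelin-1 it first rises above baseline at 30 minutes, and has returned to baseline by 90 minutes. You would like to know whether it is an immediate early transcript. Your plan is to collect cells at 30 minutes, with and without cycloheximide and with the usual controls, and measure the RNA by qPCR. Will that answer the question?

Go ahead with the 30-minute harvest, and read the result in the ordinary way.

Let us recall when a single harvest does mislead. In these myocytes, cycloheximide partly inhibits the induction of some transcripts at one hour, but by two hours there is no clear difference. Someone who looks only at two hours sees apparent resistance and misses what came before. Perhaps signaling triggered by the drug makes up for a missing protein, or perhaps the drug simply delays an immediate early gene. Both accounts require an earlier stretch of induction that went unobserved.

Now look at our transcript. Thirty minutes is when it first rises. If the drug reduced or delayed that rise, you would be measuring at the very moment the shortfall showed. An immediate early call based on resistance at first rise stands.

So set up your four usual dishes: untreated, endothelin alone, cycloheximide alone and the two together. Add the drug at 20 micromolar, ten minutes before 100 nanomolar endothelin. Collect everything thirty minutes after the endothelin goes in, and do this with three independent preparations.

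When you have normalized RNA levels, look at the drug-only dish. If cycloheximide by itself induces the transcript more than twice as strongly as endothelin does, it is immediate early, because it rises without new protein. Otherwise, subtract the combined value from the endothelin value, divide by the rise that endothelin produces over untreated cells, and multiply by a hundred. That is your percentage inhibition. Our working cutoffs put less than twenty in the immediate early class, twenty to eighty in probable second phase, and more than eighty, with no drug-only effect, in second phase.

Say the induction comes through essentially intact. You then record this transcript as immediate early, on the strength of that one harvest.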